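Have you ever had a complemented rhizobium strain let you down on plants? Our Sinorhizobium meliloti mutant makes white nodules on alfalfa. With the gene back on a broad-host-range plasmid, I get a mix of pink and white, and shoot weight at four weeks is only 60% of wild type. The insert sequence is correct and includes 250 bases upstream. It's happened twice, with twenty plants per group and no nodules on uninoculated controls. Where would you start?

I would start with plasmid loss. There is no antibiotic selection on the plant, and mixed pink and white nodules are just what an unstable plasmid gives.

1. Surface sterilise about ten nodules of each colour, crush them individually and plate on TY without the plasmid's antibiotic. Patch about 50 colonies per nodule onto selective plates. If white nodules yield mostly sensitive colonies and pink ones mostly resistant colonies, move to a vector stabilised with the RK2 par locus, or integrate a single copy.
2. If both retain the plasmid, suspect expression. Your 250 bases may miss a regulatory site, or the real promoter if the gene lies within an operon. Extra copies can also impair symbiosis, which would show in wild type carrying the same construct. A single copy with the full promoter addresses both.
3. If the mutation is an insertion in an operon, check downstream transcripts for polarity, and include those genes if they are low.

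Next time, include wild type and mutant carrying empty vector, and count pink and white nodules per plant alongside shoot dry weight. Young nodules are normally white, so compare the older ones near the crown. If stable complementation still falls short, repair the native locus, or transduce a marked allele into a clean parent to test for a second mutation.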